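A summary of parts that pull in opposite directions may describe none of them.

Microbiologists score fungal pellets with a number combining roundness and solidity of outline. A partly rescued mutant grows rounder but more ragged, so its score stays flat despite real recovery.

Neurophysiologists measure locking to a rhythmic current by averaging spike phases as arrows. When a cell fires at two opposite phases, the arrows cancel and a tightly locked cell seems unresponsive.

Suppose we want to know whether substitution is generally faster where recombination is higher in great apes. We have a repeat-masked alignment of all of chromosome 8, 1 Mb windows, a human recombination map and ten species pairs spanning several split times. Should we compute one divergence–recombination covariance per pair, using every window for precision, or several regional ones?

A single covariance also adds up unlike contributions, and opposing ones subtract. Ape chromosome ends recombine heavily and diverge roughly 5% faster. Their positive contribution can go beyond cancellation and outweigh the interior, falsely suggesting that substitution rises with recombination throughout.

Take the regional approach. In the middle half, the covariance can be negative and fall with split time, consistent with more efficient purifying selection where recombination is higher. Results differ among laboratories, so check this chromosome. Plot covariance against split time for the middle half and for the whole, move the cutoff around where divergence turns upward to test the sign, and report both trends.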